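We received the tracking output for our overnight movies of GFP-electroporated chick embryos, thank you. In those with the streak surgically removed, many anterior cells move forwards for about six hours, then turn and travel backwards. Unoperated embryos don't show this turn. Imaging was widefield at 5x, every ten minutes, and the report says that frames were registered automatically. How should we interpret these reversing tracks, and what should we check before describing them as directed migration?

My best bet is that the whole tissue is moving and carrying the cells with it. If the cut took the node and the slot stays open, the two halves of the neural plate can fold independently, grow forwards, collide and protrude backwards into the gap. This can leave forebrain behind hindbrain for purely mechanical reasons. Wound contraction or the registration could also produce a turn. For now, call it a reversal of cell displacement.

Check the raw movies first, because it's quickest. Look for the halves meeting as the tracks turn. Ask what the frames were aligned to, and play the raw movies alongside the registered ones. An algorithm that locks onto a changing wound or GFP patch can create a turn in operated embryos alone. Plot the applied shifts against time and look for a change at six hours. If the turn is absent from the raw frames, realign on something fixed, such as the filter paper edge, and retrack.

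If it survives, plot wound length and embryo outline over time. Neighbours turning together into the gap or as the wound closes suggest tissue mechanics, whereas the whole blastoderm shifting suggests slippage or a slackening membrane. Estimate tissue flow by particle image velocimetry, on brightfield frames if you have them, and subtract it from the tracks. Little remaining movement means that cells are travelling with their surroundings, as epiblast cells normally do.

Also follow about twenty tracks by eye through the turn in several embryos. At 5x, overlapping cells are easily swapped, especially as GFP brightens. Compare turning times and speeds with embryos as your replicates, matching controls by stage and labelled region.

To claim directed migration, you need persistent, directionally biased movement relative to the surrounding tissue. Next time, push the cut edges together in some embryos and confine them with a close ring of spots burned in the membrane. If the midline heals and the turn disappears, that supports a mechanical cause. Combine sparse membrane GFP with a broader nuclear label, and image at 10x to 20x every two to three minutes across the turn, ideally by confocal. Include a similarly sized wound away from the streak to test whether injury alone is enough. Fix and section the filmed embryos too, since labelled mesoderm beneath the epiblast would be a much likelier candidate for active migration.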